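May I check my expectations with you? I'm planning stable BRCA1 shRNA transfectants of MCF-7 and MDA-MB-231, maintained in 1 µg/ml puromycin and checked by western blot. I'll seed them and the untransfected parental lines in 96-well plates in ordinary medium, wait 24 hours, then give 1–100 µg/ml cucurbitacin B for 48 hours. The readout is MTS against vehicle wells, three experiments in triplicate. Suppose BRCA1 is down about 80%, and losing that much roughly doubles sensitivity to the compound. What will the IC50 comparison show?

The transfectants differ from the parental cells in hairpin expression and selection history as well as BRCA1, and normalising to vehicle cancels only their baseline differences in growth and MTS reduction. Continued puromycin exposure could interact with the drug, but these cells are resistant and spend 24 hours in ordinary medium before dosing, so little should remain. A lasting effect of selection or hairpin expression would have to shift sensitivity about twofold to erase or imitate the stated effect. That can happen in an individual clone, but there is no particular reason to expect it in pooled transfectants of both lines. A scrambled-hairpin line would strengthen the attribution without changing the prediction.

The dose range also deserves a check. At about 559 g/mol, 1–100 µg/ml is roughly 1.8–180 µM. Cucurbitacin B can inhibit growth well below this, although a 48-hour metabolic readout can need considerably more drug because arrested cells still reduce MTS. If the lowest dose already took the signal below 50%, neither IC50 could be located. Adding dilutions down to about 0.001 µg/ml, with constant solvent, covers that possibility cheaply.

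On the stated assumption, each BRCA1 knockdown should show an IC50 roughly half that of its own parental line, provided the doses bracket both midpoints. The absolute values may differ between MCF-7 and MDA-MB-231, so the ratio should be calculated within each background. Selection history is unlikely to overturn that result.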